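A biochemist would naturally assume that a kinase substrate made in E. coli starts out free of phosphate. Yet it can arrive already phosphorylated, probably by the bacterium. A gel that separates phosphorylated forms shows old and new phosphate alike, so the added kinase gets too much credit.

Vaccine researchers similarly regard E. coli K-12 as a blank host for attaching foreign sugars to proteins, since it makes no O-antigen sugar chain itself. Its leftover genes for that chain can nevertheless leave most of the protein unmodified. In both cases, a property of the host is charged to the experiment.

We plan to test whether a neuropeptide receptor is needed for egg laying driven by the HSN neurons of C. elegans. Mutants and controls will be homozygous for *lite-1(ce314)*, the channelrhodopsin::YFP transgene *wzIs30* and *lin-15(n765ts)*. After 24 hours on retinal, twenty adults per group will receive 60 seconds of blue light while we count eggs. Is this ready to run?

The plan treats an engineered stock as normal in the very function being measured. Whatever such a stock does by itself enters the result under another name. Here the transgenic worm is the host, and, as with the sugars, the likely error is a shortfall, which would be blamed on the receptor.

Two copies of *wzIs30* disrupt HSN development in some animals, for unknown reasons. Matched controls cancel this only if the mutant is no more susceptible, so the plan needs changing. The transgene cannot be discarded, but one copy leaves normal-looking HSNs that respond readily. For each genotype, mate homozygous transgenic males to otherwise identical hermaphrodites lacking the transgene, and assay YFP-positive daughters picked at late L4. Inspect HSN cell bodies, processes and vulval synapses in both groups before attributing any deficit to signaling.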